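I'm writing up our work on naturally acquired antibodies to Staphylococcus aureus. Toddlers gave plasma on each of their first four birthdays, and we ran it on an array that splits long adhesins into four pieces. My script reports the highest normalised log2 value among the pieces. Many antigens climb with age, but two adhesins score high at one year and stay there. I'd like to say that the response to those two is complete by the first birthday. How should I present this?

First establish whether the whole adhesin is steady or only its brightest piece. If that piece has levelled off while the other three each gain two log2 units beneath it, your script reports no change, although the average gains 1.5. Finding the same top piece each year cannot exclude this.

Go back to the individual pieces. Within each toddler, take the Pearson correlation over birthdays for every pair, then average across pairs and toddlers. Do likewise for unreactive proteins. A bright adhesin whose pieces agree no better than theirs is suspect. Draw each piece's age curve and see whether raw intensities approach the detector's ceiling.

If the leading piece is flat while others move, rescore as (x₁ + x₂ + x₃ + x₄)/4, using all four log signals at every birthday. Brightness alone is no reason to drop the leader. Since averaging only softens the masking, show the leader and the other three separately if the new curve barely moves.

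This pattern is documented for few antigens, so yours may differ. If all four pieces are steady, say that measured binding is stable from age one.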